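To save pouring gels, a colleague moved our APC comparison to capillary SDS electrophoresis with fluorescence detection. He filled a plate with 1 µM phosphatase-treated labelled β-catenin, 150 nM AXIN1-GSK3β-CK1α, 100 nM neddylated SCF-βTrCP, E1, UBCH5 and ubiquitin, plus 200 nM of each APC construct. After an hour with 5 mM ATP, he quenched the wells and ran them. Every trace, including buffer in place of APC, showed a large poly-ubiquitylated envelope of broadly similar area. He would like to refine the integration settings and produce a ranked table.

Better integration will recover little, because the differences were compressed in the wells before the instrument saw them. The large envelope in the buffer trace shows that uninhibited AXIN1-kinase complex handles much of the substrate without help. A baseline of one half caps APC's apparent effect at twofold on any detector.

The useful change is to put a partially inhibitory amount of the GSK3 inhibitor CHIR-99021 in the master mix, so that every construct and both references receive it before ATP. About 5 µM, with a quench at 30 minutes, is the place to begin. Reactions lacking APC lose proportionally more activity, and the separation can grow to around sixfold. The compound competes with 5 mM ATP and will not produce a blank at this dose, so blank wells should lack the AXIN1-kinase complex.

His first plate should establish the condition, as the suggested optimum has little evidence behind it and may shift in his setup. He should cross wild type and buffer with 0 to 20 µM inhibitor, equalize DMSO, and quench at 15, 30 and 60 minutes.

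In each trace, he should integrate everything larger than di-ubiquitylated β-catenin and divide by the total β-catenin area to obtain f. Restricting the window to the largest species would work against active APC, which yields shorter chains. The best condition has the greatest f(wild type)/f(buffer) while the buffer envelope remains quantifiable and the unmodified peak persists.

He can then run the full panel under that condition on three independently prepared plates and tabulate [f(construct) − f(buffer)]/[f(wild type) − f(buffer)]. A 60-minute quench should preserve the order, and a phosphodegron immunoblot should parallel it. Altering ATP or kinase levels calls for a fresh titration.

The final table should group similar constructs and state that it describes purified proteins, whose behaviour in cells may differ.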